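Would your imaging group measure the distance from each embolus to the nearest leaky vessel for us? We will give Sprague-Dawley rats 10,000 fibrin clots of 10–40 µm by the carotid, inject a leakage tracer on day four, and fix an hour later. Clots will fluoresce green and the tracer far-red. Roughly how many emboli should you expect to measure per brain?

Bleed-through is unlikely to matter with colours so far apart.

The difficulty is that you time the collection for a consequence, while also needing its trigger to be present. Whatever is steadily removed may be gone by then. In mice given a heart-damaging dose, blood markers can be normal again by the time illness shows, probably because they clear quickly once their release subsides.

Your emboli may be similarly fleeting, so any leaks would appear unrelated to them. We would expect approximately none to measure. Rats can eliminate detectable fibrin clots of this size within 24 hours, from tissue as well as vessels. Persistence for days is a mouse finding, although the rat evidence is slight and preparation may contribute to the contrast.

To relate leakage to fibrin, first send a pilot series taken immediately and at 1, 3, 6 and 24 hours, and we will identify when enough clots remain. Add red polystyrene beads to confirm each injection, keeping their number low because they also cause leaks. If day four is essential, use beads as the emboli.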